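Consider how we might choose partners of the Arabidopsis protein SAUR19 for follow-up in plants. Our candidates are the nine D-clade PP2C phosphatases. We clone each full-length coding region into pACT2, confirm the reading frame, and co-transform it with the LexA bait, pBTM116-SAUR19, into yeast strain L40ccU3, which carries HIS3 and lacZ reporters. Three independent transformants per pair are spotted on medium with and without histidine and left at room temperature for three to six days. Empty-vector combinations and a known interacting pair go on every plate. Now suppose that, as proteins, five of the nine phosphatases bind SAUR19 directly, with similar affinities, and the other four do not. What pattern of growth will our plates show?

At first sight, we expect all nine pairs to grow with histidine, and the five binders to grow about equally without it. Provided that the bait does not activate HIS3 alone, the four non-binders and the empty-vector combinations should fail on the selective plates.

Growth, however, requires each prey fusion to accumulate, fold and reach the yeast nucleus. Could our nine differ enough in these respects to change the pattern? They share a vector and a conserved catalytic domain, but even close relatives can accumulate to very different levels in a foreign host. The D-clade proteins also have divergent ends and occupy different compartments in plants, including the plasma membrane and nucleus, and our full-length clones retain the sequences responsible. Because growth has a threshold, a severalfold shortage of nuclear prey can turn a real interaction into a blank spot.

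Nothing in our design would reveal this. A correct reading frame tells us only that the protein can be made. The three transformants carry the same construct and will share its faults, while the known pair tests the strain and medium using other proteins. Growth with histidine shows that the cells are viable and carry the plasmids.

We should therefore blot for the HA tag on the pACT2 fusions, treating scarce or absent prey as untested. Since a band does not prove folding or nuclear entry, we should also try negatives by pull-down or co-immunoprecipitation before discarding them.

So we cannot count on five equal positives. Without histidine, the four non-binders should stay blank, while the binders will probably grow unevenly, and some may well not grow at all. The plates will give us partners worth pursuing, but their number is a minimum.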